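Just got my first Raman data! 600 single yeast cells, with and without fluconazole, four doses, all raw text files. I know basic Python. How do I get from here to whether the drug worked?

Aim for a plot of spectral change against dose. Load the files with NumPy, recording each cell's dose, culture and day. Using RamanSPy, remove cosmic spikes, crop to 600 to 1800 cm⁻¹, subtract baselines and normalise, discarding empty or burnt spectra.

Plot each dose's mean minus the control mean. Fluconazole blocks ergosterol synthesis, so try the ergosterol-associated 1602 cm⁻¹ band divided by 1445 cm⁻¹, expecting a fall. Show every cell, since only some may respond. Then run PCA, coloured by dose and by day, to spot broader changes and batch effects.

A dose trend repeated across independent cultures is good evidence. Do statistics on culture averages, treating a single culture as preliminary, and confirm inhibition with a growth assay.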